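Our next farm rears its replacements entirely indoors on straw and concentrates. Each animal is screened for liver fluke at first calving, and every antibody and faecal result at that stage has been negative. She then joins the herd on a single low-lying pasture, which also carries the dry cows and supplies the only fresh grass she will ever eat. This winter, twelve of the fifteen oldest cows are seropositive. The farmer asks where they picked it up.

Your first thought is probably the pasture they graze now. Before accepting it, ask whether they could have brought the infection with them. Where heifers graze infested land and go untreated, a few surviving flukes can apparently sustain antibodies for years, in a large share of the animals. On such a farm, even twelve positives out of fifteen would not locate transmission. You would have to compare antibody levels across ages, examine faeces, and watch for seroconversion in negative herdmates.

Now look at how these animals were reared. They never grazed as heifers, and they tested negative on joining the herd. There was no early infection to carry forward. Nor is there a separate dry-cow field to consider. Whenever each cow became infected, she did so as an adult on this pasture.

So your first thought is right, and you need no further sampling to separate heifer from adult exposure. Tell the farmer that the cow pasture has been transmitting fluke. Limit grazing of its wet areas, choose a treatment permitted for dairy cows, and follow the trend in bulk milk antibodies.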